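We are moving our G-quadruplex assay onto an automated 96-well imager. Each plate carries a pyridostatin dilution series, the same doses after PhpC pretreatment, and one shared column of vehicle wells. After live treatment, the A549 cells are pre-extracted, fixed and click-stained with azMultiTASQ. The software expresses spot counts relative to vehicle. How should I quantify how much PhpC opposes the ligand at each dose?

Add PhpC-only wells to every plate and normalize the pretreated series to them. Under this staining, PhpC alone may multiply foci, severalfold in cytoplasm, so overlapping curves could conceal suppression. Evidence is sparse, so report your own PhpC/vehicle ratio.

For each dose and compartment, calculate R = (combination/PhpC alone)/(ligand alone/vehicle), and test log R across independent experiments. Where the ligand clearly raises counts, R below one indicates suppression, provided the ligand also adds fewer spots in absolute terms over PhpC than over vehicle and the counter has not saturated.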